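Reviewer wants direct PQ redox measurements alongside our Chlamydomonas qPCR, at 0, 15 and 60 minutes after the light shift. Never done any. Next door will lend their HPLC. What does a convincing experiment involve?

You need plastoquinol and oxidized PQ measured in the same rapidly quenched extracts, with controls showing that handling preserves their ratio. Allow about two weeks for setup.

1. Check their detectors. UV at 255 nm measures PQ, and fluorescence at 290 nm excitation and 330 nm emission measures quinol. Electrochemical detection also works. Start with C18 and methanol/hexane at 17:1.

2. Buy PQ-9, reduce some with borohydride, and calibrate each form separately.

3. Grow four independent cultures under the exact qPCR conditions. Sample at 0, 15 and 60 minutes, with unshifted controls and ideally matching RNA.

4. Quench 1 to 2 mL directly into two volumes of cold ethyl acetate, vortexing under the treatment light. Don't pellet first, because the pool changes within seconds. Dry the upper phase under nitrogen, redissolve in ethanol and inject promptly.

5. Include oxidized (20 µM DCMU plus ten minutes of far-red) and reduced (5 µM DBMIB plus 30 seconds of strong light) references, ideally at each time. They estimate the photoactive pool, since much PQ lies outside the thylakoids. Minutes of moderate light can reduce more PQ than the brief reference, probably through exchange with storage, so treat values scaled between the references as an index and keep any above 100%.

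6. Show about 90% recovery of a quinol spike, and stability over the injection queue.

Pilot the two references first, and proceed once they separate reproducibly. Report the reduced fraction of total PQ first, then both references and total PQ per chlorophyll for each culture. Don't validate against fluorescence 1 − qL, which can stay near zero despite strong PQ reduction.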